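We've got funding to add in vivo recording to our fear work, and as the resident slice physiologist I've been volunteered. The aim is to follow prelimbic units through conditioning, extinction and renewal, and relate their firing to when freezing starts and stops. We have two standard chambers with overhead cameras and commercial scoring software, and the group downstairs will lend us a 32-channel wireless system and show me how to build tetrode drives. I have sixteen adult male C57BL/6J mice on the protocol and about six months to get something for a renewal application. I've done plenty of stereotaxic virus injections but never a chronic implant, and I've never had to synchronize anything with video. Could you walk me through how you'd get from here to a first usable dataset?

I'd pilot on three mice, then implant the rest in two batches once freezing proves scorable, aiming for eight to ten usable animals.

- In month one, build drives, watch surgeries downstairs and confirm protocol coverage. Send tone and shock TTLs to the recorder, plus irregular pulses that also drive an infrared LED visible on camera, to correct drift and dropped frames.
- In month two, implant the pilots at about AP +1.8, ML 0.3 and 1.4 mm below dura, with skull screws and a cerebellar ground. Aim for about 3 g or less, including battery and cement. Allow a week's recovery, then habituate to a dummy for a week while advancing about 50 µm daily.
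- In months three and four, run conditioning in context A (five 30-second tones, each ending with a one-second, 0.5 mA shock), two or three 20-tone extinction sessions in B, then retrieval in B and renewal in A.
- Reserve the remainder for marking lesions, histology, sorting and aligning firing to freezing transitions.

Use the pilots to test battery life, shock artifacts and scoring. Even adult males may prop a wireless headstage on the floor or wall, nose down or head tilted, making rest and freezing indistinguishable to software and people. No weight is guaranteed safe, so before conditioning, film full sessions from the side with and without it. If they prop or move less, lighten it or switch to a counterbalanced tether and commutator, then retest. A separate behavioral cohort is the last resort, since you'd lose alignment to freezing bouts.

Once posture is normal, hand-check bout boundaries. Treat units as separate each day unless stability is convincing. Running retrieval and renewal within one recording gives you a same-cell comparison.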